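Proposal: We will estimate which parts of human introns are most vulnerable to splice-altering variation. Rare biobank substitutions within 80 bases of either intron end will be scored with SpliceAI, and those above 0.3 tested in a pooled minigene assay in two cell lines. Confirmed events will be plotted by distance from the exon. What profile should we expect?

Review: Only candidates that a program admits can appear in this plot. Wherever admission depends on something that one class of real cases lacks, the output partly portrays the filter. In mass spectrometry, a library builder that exports only catalogued sugar modifications makes the rest look absent, however many samples are run.

Your equivalent is variation at branchpoints, mostly 15–40 bases before the acceptor. SpliceAI often scores damaging changes there low, and we don't know why. I would expect peaks at the splice sites and a misleadingly quiet branchpoint region, which readers would take for tolerance.

Dropping below 0.3 is an incomplete repair, because a real branchpoint defect can score zero. Please add an arm selected and ranked by overlap with branchpoints, combining experimental and predicted maps, since experimental maps alone may miss about half. Take substitutions at the branchpoint and the two bases upstream, prioritising the branchpoint itself and position −2. Add another arm for new acceptor dinucleotides between branchpoint and natural acceptor, and guarantee both space in the pool irrespective of SpliceAI.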